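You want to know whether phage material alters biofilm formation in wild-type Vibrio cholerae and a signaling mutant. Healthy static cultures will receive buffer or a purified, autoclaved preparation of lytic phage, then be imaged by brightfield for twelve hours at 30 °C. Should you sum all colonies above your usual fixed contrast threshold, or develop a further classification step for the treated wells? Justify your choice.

Model answer: Scoring dark shapes invites error when another process produces similar shapes, and phage with a matrix-deficient mutant sounds like such a case. During infection, mass lysis can produce large aggregates without matrix, which inflate the mutant's score and disguise its defect.

That route requires cells to burst. Autoclaved phage cannot infect, and purification means that the addition is not a dose of crude bacterial lysate. The source of those aggregates is therefore missing.

I would use the usual threshold. I would process every well identically, sum inverted intensity within the mask, and compare each strain's treated wells with its buffer wells across independent cultures. Large colonies stay in the total, since they may be the very response being sought.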